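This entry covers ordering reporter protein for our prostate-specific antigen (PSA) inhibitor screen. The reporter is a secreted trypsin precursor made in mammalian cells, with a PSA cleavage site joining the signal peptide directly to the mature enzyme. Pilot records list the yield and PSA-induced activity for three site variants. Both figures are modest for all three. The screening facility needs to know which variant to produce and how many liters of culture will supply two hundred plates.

Settle the scaffold before calculating the order. These variants lack trypsinogen's acidic propeptide, whose loss can lower expression and leave roughly a quarter of the activity. The two losses multiply, so the pilot figures could inflate the order and exclude a good site.

1. Rebuild each variant as signal peptide, entire native propeptide, PSA site, and mature trypsin. This step matters most. The cut must expose the exact mature N-terminus, which also removes everything upstream.
2. Place the purification tag at the C-terminus, where trypsin tolerates it.
3. Express old and rebuilt versions together, recording yield and activity per milligram separately. Equal masses need not contain equal amounts of activatable precursor. The evidence for the benefit is narrow and its mechanism is unknown, so this comparison is your check.
4. Run time courses with and without PSA, and locate the plateau. Allow several hours for trypsin. Do not assume a weak signal means self-digestion, because activated trypsin prepared in 1 mM calcium can keep most of its activity for weeks.
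5. Divide activated Vmax by untreated Vmax to obtain the signal window. A working trypsin reporter can reach roughly a hundredfold, with little change in Km. Choose a variant with a wide window and adequate yield.
6. Confirm propeptide loss by immunoblotting and the cut position by N-terminal sequencing, since activity alone does not identify the cut.
7. Test other proteases that could reach the wells, because the inserted residues may not keep trypsin inactive after an upstream cut. Exclude enterokinase, which still activates this design, and avoid serum, whose inhibitors can block PSA.
8. Calculate liters as the number of wells times milligrams needed per well, divided by purified milligrams per liter. Use the chosen construct's own measurements under screening conditions, and include wells for controls and repeats.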